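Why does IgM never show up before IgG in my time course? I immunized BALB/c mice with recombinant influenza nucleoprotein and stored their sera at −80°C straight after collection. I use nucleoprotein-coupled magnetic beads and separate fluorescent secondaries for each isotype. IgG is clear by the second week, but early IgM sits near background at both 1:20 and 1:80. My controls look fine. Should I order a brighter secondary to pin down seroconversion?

Heat an aliquot of each serum at 56°C for 30 minutes, then dilute it 1:20 and rerun it before buying anything. Heat only once, since longer or repeated treatment may damage mouse IgM.

Your freezer preserved complement, which probably deposits on captured antibodies and blocks the secondary. Signals can come out around two to ten times too low, enough to erase early IgM without failing a strong control. Going to 1:80 can help abundant IgG, but it also thins out what little IgM you have.

Experience differs among labs, so verify this with your antigen. Split early, peak, late and naive sera, and run both treatments together at 1:20, 1:40, 1:80 and 1:160. Suspect interference if the heated-to-unheated fluorescence ratio clearly exceeds that of naive sera, or if unheated signal climbs with dilution.

Don't reuse your old cutoff, because heating can lift it and you could call false positives. Take the mean plus three standard deviations of about 25 negatives for each isotype, treatment and dilution. If heating improves separation, use it for every bleed.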